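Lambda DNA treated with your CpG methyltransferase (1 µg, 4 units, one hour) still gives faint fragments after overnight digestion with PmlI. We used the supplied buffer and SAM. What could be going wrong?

Most likely a small fraction of sites is incompletely methylated. Four units for an hour should come close to full protection, but an overnight digest exposes the remainder, potentially including sites methylated on only one strand.

The first suspect is SAM, which deteriorates with storage and thawing, even in the supplied tube. Use a fresh aliquot at 160 µM, added just before the enzyme. The reaction may also need longer, so incubate for four hours at 37°C and replenish SAM after two. Warm and gently mix the lambda beforehand, since viscous stocks make it easy to add too much.

The other possibility is that the digest is too harsh, allowing slow cutting of partly protected sites or star activity. Try 5 to 10 units of PmlI per µg for one hour, keeping glycerol below 5%.

To distinguish these, digest the old and freshly methylated DNA for one hour and overnight, alongside unmethylated lambda and a no-enzyme control. Heat to 65°C and chill before loading to separate the cohesive ends. Fragments that match the unmethylated digest and vanish with fresh methylation indicate incomplete modification. Different sizes suggest star activity, while bands seen only overnight mean protection is probably adequate for routine use. If you need both strands methylated, check how well PmlI cuts a hemimethylated oligo duplex. Eco72I, which recognizes the same site, cuts such DNA only partly. PmlI may differ, but if it does the same, faint bands could understate incomplete methylation.

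If fragments persist, purify the DNA to remove inhibitory S-adenosylhomocysteine and methylate again. If that fails, replace the methyltransferase.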